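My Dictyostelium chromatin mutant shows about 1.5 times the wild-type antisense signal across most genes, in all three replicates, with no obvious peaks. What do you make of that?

I'd suspect a difference in background first, although a chromatin mutant could really have diffuse cryptic transcription. Three replicates won't exclude an artefact if the genotypes were prepared separately.

The likeliest artefact is imperfect strand specificity, since leakage rising from 1% to 1.5% would explain everything. Check whether antisense reads scale with sense expression and share the sense splice junctions. If so, estimate leakage per library from those junctions and correct for it, or remake the libraries together with actinomycin D during first-strand synthesis.

Genomic DNA comes next. It raises both strands equally, including at silent genes, which are a better test than Dictyostelium's very AT-rich intergenic regions. A no-RT qPCR will confirm it, and another DNase treatment should fix it.

Real antisense should ignore the sense splice sites and survive both checks. Plot it along gene bodies, separating convergent from tandem neighbours. In such a compact genome, a rise mainly at convergent genes suggests readthrough, whereas one independent of orientation favours cryptic initiation.

If it holds up, test five or six loci by strand-specific RT-qPCR in an independent clone or rescue, matching cell density and developmental stage. Add spike-ins per cell to any repeat sequencing, because ordinary normalisation cannot distinguish more antisense from less sense RNA.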